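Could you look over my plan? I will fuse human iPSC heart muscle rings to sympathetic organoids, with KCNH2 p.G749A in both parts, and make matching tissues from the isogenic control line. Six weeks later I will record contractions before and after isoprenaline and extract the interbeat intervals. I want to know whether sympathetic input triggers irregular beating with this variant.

Add a challenge that stimulates the neurons. These mutant tissues speed up and stay regular with isoprenaline, but turn irregular with nicotine under atropine.

Give both genotypes 30 µM nicotine under 100 nM atropine and, separately, 1 µM isoprenaline. Compare the standard deviation of interbeat intervals with baseline and between genotypes. Repeat the nicotine challenge on neuron-free mutant rings, suspecting a direct drug effect only if irregularity exceeds their own baseline.

If only innervated mutants given nicotine turn irregular, keep the neurons. Never exclude sympathetic triggering on negative isoprenaline results alone.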